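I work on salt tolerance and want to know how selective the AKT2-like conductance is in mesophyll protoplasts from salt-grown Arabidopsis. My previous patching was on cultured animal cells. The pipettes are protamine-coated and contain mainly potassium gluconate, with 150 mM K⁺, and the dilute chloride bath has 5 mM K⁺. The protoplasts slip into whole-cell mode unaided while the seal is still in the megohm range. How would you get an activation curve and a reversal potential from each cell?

When Arabidopsis leaf protoplasts gain whole-cell access ahead of a gigaseal, a negative hold often makes inward current increase until the cell is gone. Your familiar −60 to −80 mV could therefore end the experiment before it starts. The first two steps below matter most.

1. Put the command at 0 mV before the pipette touches. Stay there until the current drops and stabilizes, usually within ten minutes. Growing inward current warns that the cell is failing.
2. Go back to 0 mV for 20–30 seconds between all sweeps. Short negative excursions are tolerated.
3. Before collecting data, measure access and input resistance with small steps, because even a leaky cell looks quiet near zero.
4. Switch off leak subtraction. About 65–90% of the gated conductance can be active at this hold, so you would subtract signal.
5. Step for one second to commands from +120 to −160 mV in 20 mV decrements. The positive steps close the channels. After each, ramp from +70 to −70 mV in 30 ms, confirm linearity, and take the slope as G.
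6. Correct for your junction potential. With solutions like yours, a zero command may really be about −23 mV.
7. Divide G by membrane area and fit each cell to G = G_b + (G_max − G_b)/(1 + exp[zF(V − V½)/RT]). V is the corrected step voltage, G_b the background including leak, G_max the plateau, z the gating charge, and V½ the midpoint. RT/F is about 25 mV.
8. Read the reversal potential where the ramp currents cross. A value well positive of the K⁺ equilibrium potential implies that other ions contribute. Raise bath K⁺ and look for a positive shift, which may be only a third of the Nernst prediction.

The holding advice comes from one laboratory, without survival counts or a known voltage threshold. Check drift and survival in pilot cells from your salt-grown plants, especially before trying anything more negative.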